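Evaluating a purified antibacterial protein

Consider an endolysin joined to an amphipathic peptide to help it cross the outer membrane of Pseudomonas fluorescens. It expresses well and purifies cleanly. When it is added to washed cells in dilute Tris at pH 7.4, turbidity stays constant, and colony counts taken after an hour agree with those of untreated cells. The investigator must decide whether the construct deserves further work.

Both measurements describe the enzyme in a single solution. Buffer identity and pH can each shift killing by several logs, even without added salt, and killing may take hours to appear. The essential precaution is therefore to vary buffer, pH and exposure time together.

1. Prepare 20 mM Tris and 20 mM HEPES, each at pH 7.4 and 8.0. If protein is plentiful, include pH 6.0, pH 9.0 and water. Verify pH at 37°C, since Tris loses about 0.03 units per degree of warming and buffering is weak at the extremes.
2. Suspend washed cells in each solution at about a million CFU/mL. Add enzyme to one portion and the same volume of storage buffer to another, carrying over as little salt as possible.
3. Incubate at 37°C. Withdraw samples at 0, 1, 3, 6 and 12 hours, neutralize the enzyme, and plate. Turbidity is no substitute, because cells can die without clearing.
4. Calculate log reduction as log10(control CFU/treated CFU), using the control from the same buffer, pH and time. For empty plates, use the detection limit and report a lower bound. Exclude conditions that also kill the controls.
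5. Titrate from 2.5 to 40 µM in the best condition that suits the intended use. The highest dose is not necessarily the most effective.
6. Confirm killing in three independent cultures against a threshold chosen beforehand, such as one log.
7. Test the application separately, with its own salts, soil, temperature, contact time and strains. Activity in dilute buffer may vanish in saline or in the cold.

The evidence for these buffer effects is limited and their mechanism is unsettled, so test each construct rather than assuming that it shares its parent's preferences. Call a rescued enzyme conditionally active. Abandon one that is negative throughout, reporting no detectable killing under the stated conditions.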